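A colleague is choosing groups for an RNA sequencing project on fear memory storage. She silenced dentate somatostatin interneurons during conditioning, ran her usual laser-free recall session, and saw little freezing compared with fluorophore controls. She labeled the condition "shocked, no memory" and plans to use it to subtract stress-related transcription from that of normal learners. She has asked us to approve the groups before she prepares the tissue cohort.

The subtraction depends on a label she has not established. Silencing these interneurons frees some principal cells from inhibition, probably drawing them into a memory that ordinary cues retrieve poorly but renewed silencing can evoke. If her mice stored such a memory, she could subtract away the very transcripts she wants.

She should first validate the condition in a separate behavioral cohort, since testing itself changes transcription. It needs opsin mice given light with shocks, identically treated fluorophore mice, and opsin mice shocked without light. Before training, three minutes off followed by three on will show whether silencing alone causes freezing.

About a day after training, she should test each tethered mouse without shocks in both the original context and a distinctly new one, in counterbalanced order. Somatostatin silencing can reveal fear in a new setting, whereas other manipulations may do so only in the original. Each session consists of two minutes with the laser off, three with it on, and two with it off, using the training fibers, wavelength and power. Her usual recall session comes afterward.

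Her score for each mouse and context is percent freezing during light minus that in the opening period, compared with the fluorophore group. Thirty-second bins should show any onset within about a minute, then reversal when the light ends. The original context needs cautious reading, since natural recall can hide a rise and silencing can disturb recall.

A reversible, pairing-dependent increase in either context rules out her "no memory" label, although it does not show that the memory includes the context. An increase confined to the original context suggests that retrieval needs both place and silencing. An increase without pairing points to a direct effect on behavior. If recall is always poor, silencing is verified and controls learned, she may provisionally treat formation or consolidation as impaired.

This effect has not been uniform across laboratories, so approval should wait for her own check.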